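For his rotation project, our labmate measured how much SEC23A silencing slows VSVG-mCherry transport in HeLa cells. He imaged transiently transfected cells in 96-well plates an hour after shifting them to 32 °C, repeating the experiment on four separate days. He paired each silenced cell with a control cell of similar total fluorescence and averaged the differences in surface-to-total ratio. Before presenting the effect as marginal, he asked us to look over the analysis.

Matching made the groups comparable, but averaging the pairs blended different responses. Most pairs have modest expression, where inhibition may be only around 10%, presumably because SEC23B suffices. They swamp the heavily loaded minority, where it can be around 30%.

We recommend three results in place of his one. For each day, he should set low, medium and high mCherry boundaries from the controls, with the top fifth counted as high, and apply them unchanged to silenced cells. The brightest healthy cells belong in the analysis, as do cargo-positive cells lacking surface signal. Each class needs at least 50 to 100 cells per condition per day.

From the background-corrected ratios, he should obtain R = silenced median / control median and present 100 × (1 − R) for each class, naming high expressers as the main comparison beforehand. Testing log R(high) − log R(low) against zero across days then addresses load dependence.

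The sizes above are not well established, so he should plot transport against mCherry and try neighboring cutoffs. If bright cells are scarce, he needs more fields before calling anything marginal.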